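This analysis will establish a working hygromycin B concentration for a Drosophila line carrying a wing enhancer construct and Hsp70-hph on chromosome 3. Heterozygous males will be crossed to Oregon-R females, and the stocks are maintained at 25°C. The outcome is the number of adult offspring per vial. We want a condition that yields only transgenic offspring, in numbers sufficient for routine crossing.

Heat induction will be tested at every dose, because uninduced Hsp70 may supply too little Hph to protect carriers. A titration at 25°C alone could offer only doses that kill carriers and doses that let non-carriers escape.

Induced vials will receive 30 minutes in a 37°C bath, three-quarters submerged, starting 24 hours after setup and recurring on days 3, 5 and 7. They will otherwise stay at 25°C with the uninduced vials. Each combination of cross, dose and heat treatment will have four vials of three pairs, including vehicle controls and Oregon-R alone. Parents will be removed after the day 7 treatment, and counting will end on day 21.

Relative survival will equal adults on drug divided by adults on vehicle under matching heat treatment. We will accept the lowest dose giving no Oregon-R survivors, about 50% survival in the test cross and exclusively PCR-positive offspring. Values far below 50% will prompt a review of both induction and dose.

Because support for inducing hph comes from a single cassette and site, we will report the uninduced loss for this line separately.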